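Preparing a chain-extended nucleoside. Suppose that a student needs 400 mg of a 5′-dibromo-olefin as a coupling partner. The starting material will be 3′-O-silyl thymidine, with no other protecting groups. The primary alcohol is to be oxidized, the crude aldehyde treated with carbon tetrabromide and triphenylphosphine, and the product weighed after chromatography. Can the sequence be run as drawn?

It can. This sequence does give trouble with unprotected 2′-O-methyluridine and 2′-deoxy-2′-fluorouridine, which return a highly polar compound and extremely little olefin, probably through a side reaction of the uracil. Those two are best benzoylated at N3 before the 5′-hydroxyl is freed. The student's nucleoside, however, is thymidine, which goes through the same chemistry with its base unprotected. Adding and later removing a benzoyl would spend time and material for no reason. Oxidize the alcohol, dry the aldehyde, add it to the cold, premixed reagents, and isolate the olefin as usual.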